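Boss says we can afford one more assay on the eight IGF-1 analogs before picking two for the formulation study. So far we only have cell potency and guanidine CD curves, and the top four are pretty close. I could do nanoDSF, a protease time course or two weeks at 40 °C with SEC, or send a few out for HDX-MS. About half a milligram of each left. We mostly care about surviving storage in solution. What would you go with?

I'd do the two weeks at 40 °C with SEC, since it comes closest to testing storage. NanoDSF largely repeats your guanidine ranking, and native IGF-1 has no tryptophan, so the signal may be weak. Proteolysis is more useful for biological stability, and HDX-MS for explaining a difference you've already found.

Run all eight if their potency is acceptable, plus the parent if available. I wouldn't shortlist on the CD curves, which are only a loose guide to storage and may overstate the global gain if an analog mainly stabilizes a labile helix. Use about 250 µg each at 1 mg/mL in your likeliest formulation buffer. Prepare sterile aliquots in tightly sealed low-binding tubes for days 0, 7 and 14, duplicating the last and keeping a refrigerated control. Use an incubator and weigh the tubes, because evaporation matters at these volumes.

Inject about 10 µg on a column suited to small proteins, reading at 214 nm. Rank by monomer area recovered relative to day zero, since percent monomer can look perfect after material precipitates. If nothing separates, extend the spare day 14 aliquots to four weeks.

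Freeze the leftovers, because SEC misses most oxidation, deamidation and disulfide scrambling, all relevant to IGF-1. A reversed-phase run on those samples would be your best cheap tiebreaker. Take forward the two potent analogs that lose the least monomer, and if they remain tied, choose on production yield.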